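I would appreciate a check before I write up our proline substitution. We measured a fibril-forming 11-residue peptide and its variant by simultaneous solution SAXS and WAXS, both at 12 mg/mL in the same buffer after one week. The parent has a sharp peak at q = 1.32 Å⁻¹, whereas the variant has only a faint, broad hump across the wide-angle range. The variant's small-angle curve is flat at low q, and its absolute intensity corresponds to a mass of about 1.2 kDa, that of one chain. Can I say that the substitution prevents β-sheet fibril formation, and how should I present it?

Go ahead and report that the substitution prevents β-sheet fibril formation under these conditions. A missing strand reflection misleads when a peptide still forms fibrils but packs its sheets differently, sometimes giving a stacking peak near 6 Å instead. That requires an assembly. Your variant scatters with the mass of a single chain in the very sample used for WAXS, so there is no fibril lattice whose arrangement could hide the peak.

Prepare the result in the ordinary way.

1. Normalize both data sets for transmission and exposure, and subtract the matching buffer measured in the same cell. Water scatters strongly at wide angles, so apply the same procedure to both.
2. Convert the parent's peak with d = 2π/q. This gives 4.76 Å, the usual distance between hydrogen-bonded β-strands.
3. Plot the two wide-angle curves on one intensity scale and mark that position. Leave the variant's hump unassigned, since diffuse scattering is expected from dissolved chains and does not define a lattice spacing.
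4. Put the small-angle curves beside them on logarithmic axes. For the variant, show the Guinier fit of ln I against q², keeping qRg below about 1.3, where Rg is the radius of gyration. Give the mass obtained from the forward intensity alongside the calculated monomer mass.
5. State the concentration, buffer, pH, temperature and one-week incubation. Your conclusion applies to these conditions, and the variant might behave differently if it were much more concentrated or older.

Suitable wording would be: "The parent displayed the 4.76 Å β-strand reflection. The proline variant lacked this reflection and scattered as a monomer, indicating that the substitution prevented assembly into β-sheet fibrils under the conditions tested."

You do not need further experiments on alternative sheet packings to support that statement.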